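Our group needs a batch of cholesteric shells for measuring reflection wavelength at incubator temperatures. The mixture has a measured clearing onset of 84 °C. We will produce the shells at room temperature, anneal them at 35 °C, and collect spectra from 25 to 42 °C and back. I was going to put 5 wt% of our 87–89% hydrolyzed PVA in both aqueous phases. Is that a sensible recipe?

Partially hydrolyzed PVA is the standard choice, and its weakness is that shells can burst on cooling back from the isotropic phase. Runs that cross clearing therefore call for at least 98% hydrolysis. Your highest temperature is 42 K below the onset, so the shells remain cholesteric and stay far from the anchoring change just beneath clearing.

Go ahead with your recipe, which benefits from this grade's greater surface activity. Make the shells, anneal them at 35 °C until the reflection is uniform, and collect spectra in both directions as planned.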